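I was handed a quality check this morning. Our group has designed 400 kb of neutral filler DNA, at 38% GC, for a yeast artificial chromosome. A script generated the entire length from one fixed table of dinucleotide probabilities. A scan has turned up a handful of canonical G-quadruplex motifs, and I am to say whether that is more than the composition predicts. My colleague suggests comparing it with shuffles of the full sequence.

The low GC makes me pause. Natural AT-rich genomes often carry motifs in kilobase-scale G-rich patches, which full-length shuffling flattens, exaggerating enrichment. That would call for shuffling within 1-kb windows.

But one probability table produced all of this filler, so no region was built to favor guanine. My colleague's comparison is right.

I will make 1,000 full-length dinucleotide-preserving shuffles and count both strands identically. My p-value will be one plus the number matching or exceeding our count, all divided by 1,001.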